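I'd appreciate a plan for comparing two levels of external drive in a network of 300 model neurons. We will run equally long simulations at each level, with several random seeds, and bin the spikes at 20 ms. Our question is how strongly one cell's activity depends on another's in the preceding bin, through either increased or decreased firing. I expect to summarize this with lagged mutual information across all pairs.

Ordinary mutual information fits your question. It becomes misleading when high values are read as excitatory synapses, because in simulated networks many of the leading pairs are anticorrelated, and most of those are unconnected. Someone seeking synapses should pick the lag carefully, restrict the list to positive correlations and then remove background. You are asking about decreases in firing as well as increases, so anticorrelated pairs are part of your answer. Filtering them out would understate dependence and could distort the comparison between drive levels.

1. Discard the same settling period from every run. Code each remaining bin as one if the cell spikes and zero otherwise.

2. For every ordered pair, build a two-by-two table of the first cell's state, a, against the second cell's state in the following bin, b. Divide by the total count to obtain p(a,b), and sum rows and columns to obtain p(a) and p(b).

3. Calculate I = Σ p(a,b) log2[p(a,b)/(p(a)p(b))] over the four entries, treating empty entries as contributing zero.

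4. Estimate the value expected from finite sampling by circularly shifting one train by large random offsets and recalculating. Subtract the average shifted value from the pair's score.

5. Average across all pairs within each run, and plot the distribution too. Report firing rates alongside, since they limit how much information a binary train can carry.

6. Compare the drive levels using runs as replicates, because pairs within a run share neurons. Hold the bin width and lag fixed throughout.

Keep pairs of both signs in every summary, and report the result as the change in pairwise statistical dependence at a 20 ms lag.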